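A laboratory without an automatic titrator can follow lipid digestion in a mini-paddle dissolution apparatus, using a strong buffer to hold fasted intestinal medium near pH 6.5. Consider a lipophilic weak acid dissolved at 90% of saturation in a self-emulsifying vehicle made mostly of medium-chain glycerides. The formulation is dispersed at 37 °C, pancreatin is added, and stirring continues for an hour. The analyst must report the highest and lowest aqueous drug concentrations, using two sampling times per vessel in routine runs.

Sample just before adding enzyme and about 5 minutes afterwards. The first and last minutes of digestion may seem to be the natural limits, but the concentration need not move in one direction.

Before digestion, fine droplets stay in the supernatant during benchtop centrifugation. Their drug counts as aqueous, so the concentration can approach the total. Early in digestion, much of the drug can enter a dense oil and some precipitate, then partly return over the hour. The endpoint can therefore lie far above the minimum. Changing the vessel does not remove this risk.

1. If possible, run a pilot at the intended loading and enzyme activity. Sample during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion, adding an earlier point if the exact minimum matters.
2. Take the high sample at the end of dispersion.
3. Take the low sample at the pilot's minimum, or at about 5 minutes without a pilot. Inhibit lipase immediately.
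4. Centrifuge both identically, for example at 9,800 g and 37 °C for 15 minutes. Withdraw supernatant without touching the oil just above the pellet.
5. Assay an uncentrifuged portion too. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for dilution by enzyme and any titrant. Compare different loadings by absolute concentration.
6. Confirm that the high sample is near the total and the low sample well below it. Otherwise, revisit the time course.

Composition matters. Lipophilic salts loaded at roughly 10% by weight or more can separate as oil before digestion, while surfactant-rich vehicles may show only a slight fall. The evidence covers one acid and its salts, so check the timing with a pilot for other drugs, long-chain lipids or fed media. Aqueous concentration includes droplets and micelles and need not predict free concentration or membrane flux.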